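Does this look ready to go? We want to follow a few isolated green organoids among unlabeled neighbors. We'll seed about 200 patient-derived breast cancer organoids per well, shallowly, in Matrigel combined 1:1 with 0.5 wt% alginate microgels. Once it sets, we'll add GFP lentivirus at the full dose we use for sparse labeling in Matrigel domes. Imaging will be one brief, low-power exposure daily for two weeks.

Best answer: Phototoxicity is the usual objection to long tracking runs, but one gentle exposure a day makes it unlikely to matter. The weak point is a dose carried over from a pure material to a mixture containing it. When an outcome is rare because a barrier stops most of the reagent, it stays rare only while that barrier holds, and keeping the same ingredient in the recipe doesn't guarantee that it will.

Your domes give sparse labeling because set Matrigel allows almost no transduction. If the new gel is more open, the same dose will overshoot, and you'll lose the dark neighbors that make each green organoid easy to follow.

That is what I'd expect here. Adding these microgels in equal volume removes most of the obstacle, and labeling can approach 90% of organoids. You could get around 180 green ones per well when you wanted a handful. Published pore sizes for bulk alginate would suggest otherwise, but they don't predict this composite. The dilute microgels may be more porous or bind little protein, though both ideas remain untested explanations.

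Before committing the plate, titrate in the composite itself, for example at full, tenfold lower and hundredfold lower doses, with a vector-free well. Hold depth and exposure time constant, score after a few days, and choose the dose that leaves only a few positive organoids per well.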